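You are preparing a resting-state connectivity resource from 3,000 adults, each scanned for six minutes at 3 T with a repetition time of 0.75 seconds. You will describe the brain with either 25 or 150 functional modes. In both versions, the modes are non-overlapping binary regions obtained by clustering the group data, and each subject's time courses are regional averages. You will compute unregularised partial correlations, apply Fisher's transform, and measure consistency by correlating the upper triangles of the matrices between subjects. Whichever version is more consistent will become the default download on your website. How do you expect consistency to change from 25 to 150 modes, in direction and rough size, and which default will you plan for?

Six minutes at 0.75 seconds gives each person 480 volumes. Because the blood signal changes slowly, neighbouring volumes partly repeat each other, leaving perhaps a few hundred independent observations, or fewer after filtering. Having 3,000 people makes the group regions stable, but it adds nothing to the data behind any one person's matrix.

Next, voxels are averaged within regions. At 150 modes, a typical region is a sixth of the size, so less noise cancels and individual differences in anatomy matter more. Smaller regions do mix fewer distinct signals, which helps a little. Since the regions never overlap, we need not worry about separating modes that share voxels.

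Partial correlation then removes everything the other regions can explain. Each pair is adjusted for 23 others in the small version and 148 in the large one. Even with 480 independent volumes, the error after Fisher's transform would rise from about 0.047 to 0.055, and realistic errors are larger. The matrix should still be invertible unless filtering is severe. Meanwhile, the true values shrink, because each broad connection is divided among many small regions and most pairs are left near zero. Their spread might plausibly fall from 0.13 to 0.05.

Finally, the comparison between people measures roughly what fraction of the variation across edges is shared. With noise and individual differences together near 0.09, those spreads give about 0.68 and 0.24. Having 11,175 edges instead of 300 makes that fraction more precise without making it larger.

Plan for 25 modes as the default. Expect consistency to fall by half or more, from roughly 0.6 or 0.7 to roughly 0.2 or 0.3 at 150 modes. I am confident about the direction, although the sizes are only estimates.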